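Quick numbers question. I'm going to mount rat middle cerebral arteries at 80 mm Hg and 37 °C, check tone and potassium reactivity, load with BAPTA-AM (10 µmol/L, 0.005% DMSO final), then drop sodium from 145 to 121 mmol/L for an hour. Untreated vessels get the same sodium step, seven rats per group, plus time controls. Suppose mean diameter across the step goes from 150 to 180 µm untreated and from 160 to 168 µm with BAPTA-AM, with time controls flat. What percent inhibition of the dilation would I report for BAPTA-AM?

The untreated arteries dilate by 30 µm from 150 µm, or 20%, and the BAPTA-AM arteries by 8 µm from 160 µm, or 5%. Flat time controls leave no drift to subtract.

If this comparison proved misleading despite good controls, the likeliest source would be loading, which comes after the tone and potassium checks. BAPTA can buffer smooth muscle calcium and reduce tone, and a nearly relaxed vessel would hold a steady diameter while being unable to dilate to anything. For that to explain the result, however, the treated vessels would need a maximum diameter near 168 µm, whereas comparable untreated vessels reach 180 µm. Even if 180 µm were the ceiling, the groups would use 100% and 40% of their available range, giving 60% inhibition. With a more plausible passive diameter of roughly 230 µm, they would use 38% and 11%, giving about 70%. The 10 µm baseline difference therefore changes the estimate only modestly, and a calcium-free diameter at the end would show by how much.

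The solvent could also affect diameter, since only one group receives it. But 0.005% DMSO is about 0.7 mmol/L, far below usual vasoactive concentrations and small beside a 24 mmol/L sodium step. It is not a credible cause of a 22 µm difference in response.

The figure to report is 100 × (1 − 5/20) = 75% inhibition, with dilation expressed relative to the diameter just before the sodium step. Absolute diameter changes give nearly the same answer, 73%. State the normalization and both baselines, and calculate the final group means from each vessel's own percent dilation.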